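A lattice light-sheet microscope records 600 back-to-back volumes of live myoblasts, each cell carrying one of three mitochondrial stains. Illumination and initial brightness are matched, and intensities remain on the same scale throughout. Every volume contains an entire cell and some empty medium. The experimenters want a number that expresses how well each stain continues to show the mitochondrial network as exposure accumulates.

A dye molecule can leave a light-damaged mitochondrion without going dark, often lodging in the endoplasmic reticulum. Let mitochondria occupy a fraction f of the cell, with background-subtracted mean intensity m, and let the remainder have mean o. The cell mean is then

c = fm + (1 − f)o.

Relocation shrinks the first term and feeds the second, so c can stay level while m collapses. If the dye shines more brightly after release, c even rises. Ranking by c can therefore favor a leaky stain.

The useful quantity is m, which requires locating the moving mitochondria in every volume. A constant threshold would keep only the brightest survivors, so recompute an automatic one each time on a smoothed copy, then measure the original voxels. Plot m(n)/m(1) beside c(n)/c(1) for volume n, reporting when the former reaches 0.8 and where it ends.

Uniform bleaching cancels in o/m, so a rise in that ratio suggests relocation. Sample o beyond a slightly enlarged mask to limit blur. Swelling also dilutes m, so track mitochondrial width separately where resolution permits.

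The derivation assumes accurate masks, which thresholding cannot guarantee. Inspect them throughout and test nearby thresholds.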